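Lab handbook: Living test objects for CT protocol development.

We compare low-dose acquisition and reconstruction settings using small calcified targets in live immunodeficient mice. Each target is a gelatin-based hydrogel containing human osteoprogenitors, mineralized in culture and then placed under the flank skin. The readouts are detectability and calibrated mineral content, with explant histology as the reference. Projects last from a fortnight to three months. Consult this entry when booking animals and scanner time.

1. Record whether the targets receive BMP-2. Without it, their mineral can be resorbed after about five weeks, and a vanished target could be mistaken for a failed scan setting. Borrow schedules only from implants treated like yours.

2. Without BMP-2, image in weeks 1, 2 and 3 and harvest by week 3. Waiting for denser targets risks losing them.

3. For longer projects, add BMP-2 at implantation, because it supports lasting bone. Some of that mineral may be the host's.

4. Give supersaturated calcium and phosphate for the first three days of induction, and scan before surgery. This helps early detection but does not guarantee persistence.

5. Pilot each new preparation weekly through week 5, using a fixed threshold and a hydroxyapatite phantom. The window is based on sparse evidence and may vary between donors and gels.

6. Divide each target's content (mineralized volume times mean density) by its baseline. Finish before this ratio falls substantially, and confirm by histology, so that settings are judged against real mineral.

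These dates do not cover dense ceramics, bone defects or gels that release growth factors.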